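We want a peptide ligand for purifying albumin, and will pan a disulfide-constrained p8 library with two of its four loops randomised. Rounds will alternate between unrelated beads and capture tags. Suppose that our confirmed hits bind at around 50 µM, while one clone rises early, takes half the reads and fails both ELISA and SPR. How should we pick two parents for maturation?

Bead binders are the usual fear, but alternating the supports selects against them. I would look instead at whether your assays can see anything much weaker than your best hit. Below a test's threshold, a little activity and no activity read alike. Neurons grown on stripes of a guidance protein show this: a dose that repels one population leaves another apparently indifferent, yet that second population gathers on stripes five times as strong.

Your abundant clone may be the quiet population. Repeated multivalent selection can probably enrich binding that neither assay registers, so rejecting it could cost you the best eventual ligand. Such clones can mature well, though nobody knows how often.

Take it as a provisional parent, with your best confirmed binder. See whether that binder's free peptide competes with the candidate phage, titrating phage for a usable signal. Then substitute each non-cysteine position singly with NNK, pan twice and sequence. Drop the candidate if recovery and residue preferences are the same without albumin. Otherwise, randomise the two untouched loops in separate libraries, holding the original loops fixed. Do this on p8, and only then transfer about ten improved clones to p3.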